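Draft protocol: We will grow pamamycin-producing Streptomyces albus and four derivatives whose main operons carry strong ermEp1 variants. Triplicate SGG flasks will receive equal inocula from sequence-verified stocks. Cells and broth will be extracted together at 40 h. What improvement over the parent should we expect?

Comments: Faulty constructs are the obvious worry, but the sequencing covers that.

More important, differently regulated strains get just one reading. A snapshot favours whichever candidate is ready at that moment. In platelet testing, for unknown reasons, the diluent that gives the larger response in rested blood can give the smaller one in fresh blood.

Your 40 h falls within the parent's peak, so even superior derivatives may show no gain. Despite their constitutive label, ermEp1 variants can push onset from around 12 h to 24 h, with product still accumulating days later. Please revise as follows.

1. Measure product and dry biomass every 12 h for at least 96 h, with extra samples between 12 and 30 h.
2. Use reporter fusions at those times to distinguish promoter timing, strength and balance between operons.
3. Continue until production plateaus, and assign each strain its own harvest.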